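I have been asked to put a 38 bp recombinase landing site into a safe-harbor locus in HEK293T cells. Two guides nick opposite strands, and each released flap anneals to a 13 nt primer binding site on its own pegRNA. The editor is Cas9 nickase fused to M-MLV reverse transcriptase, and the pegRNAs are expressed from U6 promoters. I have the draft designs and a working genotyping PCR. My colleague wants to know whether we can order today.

The usual approach is to start near 13 nt and trust annealing to set where copying begins, and that trust fails when LINE-1 ORF2p copies a polyadenylated RNA. ORF2p favors poly(A) and extends mismatched primers, so it apparently starts on the tail even with a perfect binding site available. About half the first-strand junction reads can be faulty while the other junction looks fine. For that system I would start both sites near 30 nt.

Our enzyme, though, is M-MLV reverse transcriptase, and U6 pegRNAs are not made with a poly(A) tail. Neither ingredient of that problem is here. Having two nicks and two flaps gives me no reason to lengthen anything.

I will keep the 13 nt sites and order today. After transfection, I will amplify across the whole landing site in edited and untreated cells, then divide exact-edit reads by all quality-passing reads. Indels and scaffold-derived insertions will get their own counts, as they always do. If editing is weak, I will try a few nearby site lengths and another guide pair.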